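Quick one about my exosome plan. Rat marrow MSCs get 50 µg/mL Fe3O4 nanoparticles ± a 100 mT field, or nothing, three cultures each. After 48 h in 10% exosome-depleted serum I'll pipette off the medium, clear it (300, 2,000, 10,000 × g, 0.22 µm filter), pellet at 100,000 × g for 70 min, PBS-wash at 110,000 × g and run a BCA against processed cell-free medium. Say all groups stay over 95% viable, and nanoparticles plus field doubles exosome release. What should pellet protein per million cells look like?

BCA counts all the protein in the pellet, so the question is how much of it follows vesicle release. Your processed cell-free medium accounts for residual serum material, and the PBS wash reduces soluble carry-over. Iron oxide is dense and tends to aggregate in medium, so most free particles should leave during clearing and filtration.

Could ER fragments or other debris pad the pellet? To distort a twofold difference, that would take substantial cell breakage. All your groups remain over 95% viable, you collect by pipetting without scraping, and three clearing spins plus the filter remove cells and larger fragments. The few small fragments that survive should be a minor background, similar across groups.

With similar protein content per vesicle and similar recovery, expect blank-subtracted pellet protein per million cells, counted at harvest, to be roughly twice the untreated value in the nanoparticle-plus-field group.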